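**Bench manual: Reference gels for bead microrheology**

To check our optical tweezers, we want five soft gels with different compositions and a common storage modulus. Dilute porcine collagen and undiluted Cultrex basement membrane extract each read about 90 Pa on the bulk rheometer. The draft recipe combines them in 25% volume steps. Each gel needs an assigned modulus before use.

The recipe never replaces displaced collagen, so both networks become diluted. Thinning and lost fibril connections should outweigh reinforcement, leaving roughly 90 Pa at 25% extract but less than either stock at 50–75%.

1. Measure each mixture in triplicate after 30 minutes on the rheometer at 37 °C, using 1 Hz and 1% strain, because this pattern is poorly established across products.
2. Assign those readings, since assuming 90 Pa could make accurate tweezers appear faulty.
3. To pursue matching gels, fix final collagen using stronger stock and remeasure, as stiffening is possible.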